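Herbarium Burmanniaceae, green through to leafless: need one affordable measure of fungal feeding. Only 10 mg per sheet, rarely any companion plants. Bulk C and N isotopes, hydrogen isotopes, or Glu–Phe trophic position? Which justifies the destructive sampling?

I'd choose bulk C and N, with δ13C as the main measure, although without companions none reliably quantifies fungal feeding.

1. Bulk analysis needs about 2 to 4 mg, leaving a repeat. Leafless plants may separate, but arbuscular mycorrhizal enrichment is modest, and open habitats can mimic it in green species.
2. Hydrogen can reveal partial feeding that carbon misses, but needs local references and correction for exchangeable hydrogen, so suits fresh collections.
3. Glu–Phe costs most and could consume your whole allowance. Fungal feeding tends to raise δ15N in both amino acids, so even leafless plants can score as autotrophs. Each one's separate enrichment is more informative, but needs the companions you mostly lack.

Pilot about ten sheets, prioritising those with companions or green plants under adjacent collection numbers from the same habitat. Sample stems throughout, avoid glue and preservatives, and correct δ13C for collection year. If even leafless plants overlap their references, stop cutting.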